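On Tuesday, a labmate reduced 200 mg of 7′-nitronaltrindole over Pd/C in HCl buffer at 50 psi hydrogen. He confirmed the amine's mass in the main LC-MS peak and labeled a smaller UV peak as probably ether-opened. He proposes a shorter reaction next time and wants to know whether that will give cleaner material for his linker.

He has assumed over-reduction without checking. Despite the reducing conditions, HCl can lead to a monochlorinated amine, probably substituted on the phenol ring. The evidence is limited, so he should inspect the smaller peak's positive-ion spectrum. Ether opening gives 432.23, whereas chlorination gives 464.17, which is 34 Da above the target, with 466.17 at about one-third the intensity. If he finds that pair, he should remove the compound before coupling, since it can also react. The remedy for the next run is then to use the free base and replace HCl with acetic acid.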